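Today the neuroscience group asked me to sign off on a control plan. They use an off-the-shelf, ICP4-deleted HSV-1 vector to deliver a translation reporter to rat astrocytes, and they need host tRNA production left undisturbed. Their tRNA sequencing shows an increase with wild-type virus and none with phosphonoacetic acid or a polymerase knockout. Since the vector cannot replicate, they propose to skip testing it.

I cannot approve that on these data. Their negative conditions stop replication, but they also leave little viral RNA. The vector stops for another reason, and without ICP4 it may pour out immediate-early transcripts. It could carry a few times more viral RNA than the knockout, and ICP4-deficient virus can induce tRNA in fibroblasts. Astrocytes need their own test.

I will ask for the vector at its working dose beside mock, wild type and both polymerase blocks. Precursors must be scored separately, because the stable mature pool can mask a change. Genome qPCR will verify which infections replicate.

For expression, we will put spike-ins into matched amounts of total RNA ahead of ribosomal depletion, check that rRNA holds constant, and compare viral reads per million spike-in reads. Differing host shutoff rules out library size as the denominator.

If the vector raises precursors and RT-qPCR agrees, they should test another delivery system. I will not offer a safe viral RNA cutoff, since the link to amount is only a correlation.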